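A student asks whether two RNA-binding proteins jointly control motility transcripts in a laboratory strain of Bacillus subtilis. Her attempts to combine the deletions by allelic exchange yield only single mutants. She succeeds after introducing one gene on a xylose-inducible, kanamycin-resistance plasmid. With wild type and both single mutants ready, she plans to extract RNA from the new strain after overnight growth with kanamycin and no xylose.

Question 1. Why might her plan misrepresent cells lacking both proteins?

Uninduced promoters often leak, so remaining protein could hide part of the effect. Kanamycin and plasmid burden could push expression in either direction. These costs may be needless, because biased recombination or a small growth handicap can make a viable mutant difficult to isolate.

Question 2. What should she attempt first?

She should freeze the strain and try curing it. This means passaging several cultures without kanamycin or xylose, about ten generations daily, and replica plating each passage for sensitive colonies. PCR must confirm both deletions and the absence of the plasmid and supplied gene. Support for this approach is limited, so each mutant needs its own test. Depletion, with residual protein measured, remains the fallback if only a control cures, or if cured cells are very sick or require suppressors.

Question 3. When can she trust a cured clone?

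She must first sequence the parent, intermediate and cured clones, since mutations predating curing appear in every clone. For any additional damaged gene, she expresses an intact copy, where poorer growth suggests suppression, and disrupts it alone to check motility transcripts. She then measures RNA and growth beside plasmid-free controls in unsupplemented medium and reports the full genotype.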